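How can something badly damaged pass a test? A Borrelia mutant that colonises ordinary mice poorly can match its parent in immunodeficient mice, probably because bacterial numbers approach a ceiling in so easy a host. A smaller inoculum exposes its weakness.

Likewise, a yeast mutant that splices RNA poorly can grow normally when growth depends on a fairly easily spliced gene, since a little product is enough. A harder version separates it from normal yeast. Both forgiving tests demand only part of the normal capacity.

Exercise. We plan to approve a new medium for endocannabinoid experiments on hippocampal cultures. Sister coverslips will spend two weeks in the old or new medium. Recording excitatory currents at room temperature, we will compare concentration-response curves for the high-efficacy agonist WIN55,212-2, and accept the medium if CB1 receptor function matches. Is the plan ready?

Solution. Approval rests on one powerful stimulus, and a response that fills up early conceals lost capacity. WIN corresponds to the easy host or easy gene, probably because it needs few receptors. A harmful medium could therefore be approved.

The match with Borrelia is imperfect, because lowering the dose may not help. WIN's whole curve, including its EC50, can stay unchanged while endocannabinoid signalling nearly disappears. Laboratories disagree on this, so check your own cultures by changing the agonist. Add curves for the endogenous agonist 2-AG at 0.1–10 µM and the partial agonist THC at 0.01–1 µM, stimulating at 0.1 Hz. Compare EC50 and maximal inhibition, and approve the medium only if these responses also match.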